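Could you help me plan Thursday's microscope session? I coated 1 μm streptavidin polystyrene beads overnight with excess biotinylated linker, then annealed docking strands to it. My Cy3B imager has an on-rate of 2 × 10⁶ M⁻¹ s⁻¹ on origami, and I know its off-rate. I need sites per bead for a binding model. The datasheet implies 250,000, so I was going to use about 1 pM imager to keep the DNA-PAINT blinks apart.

Each blink arises when an imager finds a strand it can actually reach, whereas the datasheet describes how much DNA could attach. With your preparation, these numbers can differ a thousandfold. Plan for 100 to 1,000 sites, which would leave your beads almost dark at 1 pM. That expectation rests on one bead product and an assumed on-rate, so measure yours as follows.

1. Set up HILO illumination and an astigmatic lens to capture the entire sphere. TIRF would show only its base.
2. Aim for about one visit per site, using n = k_on × c × t. For your imager, 250 pM for 1,800 seconds gives 0.9. Take 100 ms frames, and dilute if spots overlap.
3. Find beads by autofluorescence and extract their localization clouds with DBSCAN. Discard misshapen clouds, and record the fraction of beads that look like background.
4. Link localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Skip whole-bead qPAINT if events coincide, because overlap corrupts the dark times.
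5. Simulate a range of site numbers N with binding rate k_on × c and your off-rate. Read each bead's N from the curve of events against N. This accounts for sites visited repeatedly or never. As a check, 360 events would mean about 360/0.9 = 400 sites.
6. Verify that N holds with half the movie and at a second concentration. Beads with noncomplementary strands should give far fewer events.

Report the spread across beads as origami-equivalent accessible sites, and give your model the same on-rate. If binding on beads is twice as slow, your count will be half the true one, and these checks will not show it.

Don't expect more linker, sonication or fresh beads to raise a low count. Crowding might be responsible, but that is untested.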